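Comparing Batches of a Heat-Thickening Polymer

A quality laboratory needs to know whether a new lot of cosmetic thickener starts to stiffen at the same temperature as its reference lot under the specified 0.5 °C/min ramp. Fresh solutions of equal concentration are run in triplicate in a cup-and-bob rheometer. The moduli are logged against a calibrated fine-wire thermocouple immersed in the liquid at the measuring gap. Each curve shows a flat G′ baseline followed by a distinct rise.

Before comparing heating curves, ask what the temperature axis represents. When it comes from a sensor buried in a bob or jacket, the reading can differ from the liquid's temperature during a ramp. A sensor that warms late is one plausible reason why fast runs sometimes place transitions too low. Such setups call for progressively slower ramps until the onset settles. Reports of the effect are mixed, and anyone relying on an embedded sensor should test for it.

Here the axis comes from a fast-responding probe in the liquid being measured. There is no appreciable sensor delay to remove, and the ordinary comparison is appropriate.

For each curve, fit one line to the baseline and another to the initial rise, and take their intersection as the onset. Use the same axes and fitting rules throughout. Average the three values for each lot, calculate the difference and its uncertainty, and compare these with the product tolerance. Record the result as the stiffening onset at 0.5 °C/min. This answers the laboratory's question without implying that a gel has formed at that temperature.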